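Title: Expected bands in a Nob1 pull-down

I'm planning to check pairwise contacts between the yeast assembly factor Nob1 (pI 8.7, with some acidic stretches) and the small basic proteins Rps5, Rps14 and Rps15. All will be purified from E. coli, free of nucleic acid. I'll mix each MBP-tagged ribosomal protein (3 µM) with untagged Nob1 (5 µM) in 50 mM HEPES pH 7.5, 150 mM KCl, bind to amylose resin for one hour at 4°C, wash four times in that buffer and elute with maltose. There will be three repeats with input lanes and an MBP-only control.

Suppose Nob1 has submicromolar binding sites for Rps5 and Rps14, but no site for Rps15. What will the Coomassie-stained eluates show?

Amylose resin holds the MBP fusion, and an untagged partner reaches the maltose eluate only if it stays with that fusion through the washes. Coomassie then needs roughly 50–100 ng to give a visible band. At 3 µM bait and 5 µM Nob1, a submicromolar site will be about three-quarters occupied or better before washing. Even with substantial wash losses, a typical 100 µL reaction should leave micrograms of Nob1.

Basic ribosomal proteins stripped of their RNA can grab acidic partners indiscriminately, and the MBP-only control would not reveal that. For it to put a convincing band in the Rps15 lane, however, Nob1 would need to offer enough negative charge to hold on through four washes. With a pI of 8.7, it is net positive at pH 7.5, like the baits. Attraction to its local acidic stretches should be weak in 150 mM KCl, and there is no nucleic acid to bridge the proteins.

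Expect the MBP-Rps5 and MBP-Rps14 eluates each to show the bait plus a clear Nob1 band, probably weaker than the bait. The MBP-Rps15 and MBP-only eluates should show their respective baits with little or no Nob1, although it will be present in every input. Nob1 is about 52 kDa, against roughly 67 kDa for MBP-Rps5 and 57–59 kDa for the other two fusions, so run the gel far enough to separate that region.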